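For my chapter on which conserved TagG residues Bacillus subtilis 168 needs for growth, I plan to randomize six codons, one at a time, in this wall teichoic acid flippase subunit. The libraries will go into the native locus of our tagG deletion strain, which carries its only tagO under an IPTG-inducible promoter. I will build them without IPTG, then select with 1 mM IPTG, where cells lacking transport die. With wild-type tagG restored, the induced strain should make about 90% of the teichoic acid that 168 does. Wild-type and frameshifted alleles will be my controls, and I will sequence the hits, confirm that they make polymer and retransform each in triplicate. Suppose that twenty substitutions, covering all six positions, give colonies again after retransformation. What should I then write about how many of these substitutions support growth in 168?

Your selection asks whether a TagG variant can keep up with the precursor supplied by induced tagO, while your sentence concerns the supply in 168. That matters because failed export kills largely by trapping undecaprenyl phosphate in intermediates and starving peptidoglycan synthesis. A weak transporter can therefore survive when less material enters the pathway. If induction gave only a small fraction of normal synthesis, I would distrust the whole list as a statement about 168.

Does 90% remove that worry? The figure describes finished polymer in cells with wild-type TagG. If later steps limit how much reaches the wall, similar output could hide quite different precursor supplies from induced and native tagO. Nor does it show how much any variant exports. Substitutions at conserved residues are likely to weaken the protein, and a barely adequate transporter could still make some polymer and give colonies on every retransformation. Many of your hits might therefore be close to failing.

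I would write that twenty substitutions supported growth with IPTG-induced tagO, and that the number supporting growth in 168 is unknown. Most could fail there, so you cannot yet call any of the six residues dispensable in that strain.

To obtain the number, put each allele at the native locus in cells with native tagO, keeping them alive during construction with an inducible wild-type tagG elsewhere. Compare colony counts and sizes with and without inducer, then delete the covering copy from those that pass to exclude rescue by leaky expression.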